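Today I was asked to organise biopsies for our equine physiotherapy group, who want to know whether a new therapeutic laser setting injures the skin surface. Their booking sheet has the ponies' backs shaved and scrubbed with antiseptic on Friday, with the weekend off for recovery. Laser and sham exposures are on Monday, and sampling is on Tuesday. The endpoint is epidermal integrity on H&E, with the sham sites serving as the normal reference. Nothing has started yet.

Friday worries me most. Razor and scrub can leave equine skin with tiny ulcers and dermatitis four days on, invisible by eye. A weekend off may leave my sham sites damaged enough to disguise laser injury.

I'll propose gentle clipping instead, with shaving immediately before Tuesday's punches. That fix is unproven, so I'll first check a few prepared sites against untouched skin histologically. I'll read everything blind and count only ulceration beyond sham against the laser. Should the shams be ulcerated, matching scores won't let me call the setting safe.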